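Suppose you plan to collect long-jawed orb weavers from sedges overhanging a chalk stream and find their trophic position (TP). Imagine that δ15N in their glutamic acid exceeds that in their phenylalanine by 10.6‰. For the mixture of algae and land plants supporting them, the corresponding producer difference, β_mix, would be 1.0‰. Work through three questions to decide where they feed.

**1. What does the usual equation give, and what is wrong with it?**

It gives 1 + (10.6 − 1.0) / 7.64 = 2.26. This is probably too low, because streamside spiders appear to add far less than the assumed 7.64‰.

**2. How should you count their step?**

Count it separately, using the working value of 1.89‰: TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64.

**3. What should you report?**

The calculation becomes 2 + (10.6 − 1.0 − 1.89) / 7.64 = 3.01, three quarters of a level higher. Report a position of about 3.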